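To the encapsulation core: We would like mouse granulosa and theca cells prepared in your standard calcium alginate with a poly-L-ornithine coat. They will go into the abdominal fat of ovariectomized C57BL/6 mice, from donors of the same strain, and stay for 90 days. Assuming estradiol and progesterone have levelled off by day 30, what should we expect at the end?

That forecast would extend an early plateau across two more months of contact between a material and living tissue. The material can change in that time and affect the cells within, so your day-30 estradiol may overestimate what the mice later receive.

Rats with similar omental capsules can show a partial estradiol decline starting near day 40-60, with flat progesterone, low gonadotropins and mostly viable cells. Reports on calcium gels are mixed, and for mice we can only flag the possibility.

Please obtain weekly estradiol values through day 90, rotating subgroups to respect blood limits and using an assay sensitive enough for mice. Include intact and empty-capsule controls. If estradiol alone sinks, suspect the gel, perhaps mineral deposition, before luteinization. We can make a matched strontium-gelled batch to test this, since preliminary rat evidence suggests it keeps output steady.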